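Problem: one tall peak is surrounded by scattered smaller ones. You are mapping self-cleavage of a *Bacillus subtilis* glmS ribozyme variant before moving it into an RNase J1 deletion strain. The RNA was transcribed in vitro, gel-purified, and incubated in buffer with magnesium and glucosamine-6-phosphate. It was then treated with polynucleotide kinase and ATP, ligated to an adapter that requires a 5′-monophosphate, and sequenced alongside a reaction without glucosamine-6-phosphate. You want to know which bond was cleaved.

Listing every peak as a cleavage site would mistake ordinary RNA breakage for ribozyme activity, since kinase makes broken ends ligatable too. The product is the peak that depends on glucosamine-6-phosphate, and its position can be read directly as +1, the first nucleotide after the cut.

A glmS peak does need adjusting when the RNA comes from *B. subtilis* cells lacking RNase J1 and is ligated without kinase. There, an unidentified activity takes two nucleotides off the 5′-hydroxyl product, leaving a monophosphate that maps to +3. Your RNA was cleaved in buffer and never met a cell or extract. That activity is absent, and the kinase has made the original end ligatable, so the usual analysis applies.

1. Remove adapter sequence, align reads to the full precursor, and count the first RNA nucleotide of each read. Check that any random adapter bases were removed, because leftovers can distort the alignment.
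2. Score each position against its surroundings. Divide its count by the 90% winsorized mean of the next 50 nt, leaving out the closest two. A ratio above 7.5 is a reasonable starting point. A threshold based on coding-sequence reads does not suit a single purified transcript, so inspect the raw counts as well.
3. Set aside the precursor's own 5′ end, which does not represent cleavage.
4. Compare the two reactions after scaling for depth. The true product should be strongly enriched with glucosamine-6-phosphate, whereas background breaks should not.
5. Report the bond immediately upstream of the enriched peak, with no offset.
6. If the assignment is unclear, run both reactions on a denaturing gel and look for ligand-dependent fragments of the predicted sizes. A smear suggests degradation and calls for fresh RNA.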